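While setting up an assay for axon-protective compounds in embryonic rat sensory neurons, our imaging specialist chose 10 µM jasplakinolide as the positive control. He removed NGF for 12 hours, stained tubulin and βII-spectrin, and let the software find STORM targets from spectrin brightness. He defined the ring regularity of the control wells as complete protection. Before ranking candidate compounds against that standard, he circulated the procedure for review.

This assay could award full marks to a compound that removes part of the skeleton. The positive control may do so itself. In mouse cultures, it preserves periodicity along most of the axon but leaves some lengths without spectrin. NGF removal alone lowers order without lowering coverage. Software that seeks bright spectrin never visits the empty lengths.

Target single distal axons by tubulin instead, confirming the region in healthy wells because proximal axons can score poorly without injury. Give each compound two scores. The first is spectrin-positive length divided by total length along tubulin centerlines, taken from aligned, thresholded widefield images. The second is the per-axon autocorrelation peak near 190 nm minus the trough near 95 nm, using 10 nm bins and 1,900 nm segments. Flag empty segments and check whether they change the ranking.

Define complete protection by NGF-fed vehicle wells on both scores. Evidence for depletion is limited and may not extend to rats or other stabilizers, so test jasplakinolide and each promising candidate in fed wells too.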